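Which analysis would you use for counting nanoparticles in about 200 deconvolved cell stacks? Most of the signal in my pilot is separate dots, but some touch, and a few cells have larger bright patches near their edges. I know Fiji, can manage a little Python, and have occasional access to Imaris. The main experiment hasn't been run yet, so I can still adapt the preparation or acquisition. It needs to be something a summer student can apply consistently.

I'd use 3D spot detection in Fiji with TrackMate's LoG detector, scripted with fixed settings. It handles modestly touching dots and gives overlays a student can check. Start with a diameter about 1.5 times the measured spot FWHM, set the quality threshold using unexposed cells, and validate against ten hand-counted cells. Assign spots using membrane-stain masks, drawn with Cellpose if needed. Imaris Spots works too, but occasional access suits cross-checking better.

First, though, tackle those patches, because no software can count unresolved particles as spots. They are probably surface agglomerates, especially if you dose without serum. Run a small pilot comparing your current preparation with particles premixed in medium containing 10% serum, at the usual dose and a fifth of it. Judge by the cell images, since silica, at least, can clump on cells despite looking well dispersed by light scattering. Serum changes uptake, so keep the chosen medium throughout.

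Acquire without saturation at fixed settings, around 50 nm pixels and 150 nm steps for a 1.4 NA confocal, and deconvolve identically. Include sparse particles on glass each session as a brightness reference.

For remaining clusters, divide background-subtracted integrated intensity by the single-particle median and report these estimates separately. Keep the patchy cells, since dropping them biases the result. Give the student blinded filenames and have the script save an overlay for every cell.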